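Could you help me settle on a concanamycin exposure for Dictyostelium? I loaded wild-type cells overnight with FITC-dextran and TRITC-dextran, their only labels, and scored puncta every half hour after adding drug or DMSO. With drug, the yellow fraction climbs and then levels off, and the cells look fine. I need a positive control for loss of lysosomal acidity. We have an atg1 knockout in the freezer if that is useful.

The usual approach is to take a time when healthy wild-type cells respond strongly, and its flaw appears when GFP-Atg8 puncta are read as autophagic flux. The drug can add puncta unrelated to autophagy, so exposure must end before an autophagy-null strain starts responding.

Your puncta, however, contain dextran, and your question concerns acidity. Dextran enters by fluid uptake, and FITC brightens as its compartment is neutralized. You are attributing nothing to autophagy. The knockout should turn yellow too, so its response would set no limit. Leave it frozen and proceed as usual.

1. Repeat the wild-type series on three separate days with matched DMSO controls and fixed imaging settings.
2. Subtract background and calculate the FITC/TRITC intensity ratio of the compartments, averaging within each cell and then each experiment.
3. Take the earliest time at which the ratio reliably reaches its plateau while cells remain healthy.
4. Include that treatment in every imaging session.

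If you later need actual pH values, add a calibration curve made with buffers of known pH.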